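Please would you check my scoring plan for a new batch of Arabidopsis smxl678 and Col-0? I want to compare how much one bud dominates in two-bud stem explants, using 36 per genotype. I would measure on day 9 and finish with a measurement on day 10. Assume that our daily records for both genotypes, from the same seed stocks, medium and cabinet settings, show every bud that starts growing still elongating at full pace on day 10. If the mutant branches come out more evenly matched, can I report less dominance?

Yes, final lengths will answer your question.

They mislead when a leading bud stops and its partner grows afterward, because catching up erases the earlier imbalance. That often happens in explants of Arabidopsis SIP1pin1smxl678, and it occurs within 10 days in brc1brc2smxl678. Your daily records, however, cover your own genotypes, conditions and scoring period, and no leader stops in them. That excludes this kind of handover.

1. Prepare the 36 explants per genotype as usual, each with two buds and their adjoining leaves. Label them and intersperse the genotypes in the cabinet, so that shelf position does not favor either one.

2. Measure the top and bottom buds on days 9 and 10, using the same landmarks each time.

3. Subtract the first reading from the second. Count an explant as active if at least one bud grew more than 2.5 mm over that day.

4. Report the percentage of active explants for each genotype. Leave the others out of the dominance score, since two dormant buds can be equal in length without telling you anything about competition.

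5. For each active explant, divide the longer bud's day 10 length by the sum of both day 10 lengths. This is the relative growth index, or RGI. Equal buds give 0.5, and complete dominance gives 1. For example, lengths of 33 and 27 mm would give 0.55.

6. Show the individual scores and compare the genotypes, treating each explant as one observation. Give the size of the difference with a confidence interval, and state the scoring day in the legend.

Go ahead on your planned schedule. If smxl678 has the lower RGI, report that its buds share growth more evenly, with less dominance than Col-0 over those 10 days.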